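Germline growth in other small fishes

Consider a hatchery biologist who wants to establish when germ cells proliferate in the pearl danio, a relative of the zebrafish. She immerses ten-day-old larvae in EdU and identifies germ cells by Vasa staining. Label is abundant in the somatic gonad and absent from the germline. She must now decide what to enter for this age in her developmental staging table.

The entry should wait, because a somatic control cannot vouch for germ cells. In larval zebrafish, they can escape EdU labeling while multiplying. Evidence there is mixed, and other species need their own check, so count germ cells at successive ages. Growth without labeling exposes assay failure.

Alongside the counts, detect phospho-histone H3, which involves no uptake, using tyramide amplification. Score Vasa-positive cells whose whole nucleus stains, divide by all Vasa-positive cells, and multiply by 100. Scored this way, zebrafish positives are common enough to give a useful relative index.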